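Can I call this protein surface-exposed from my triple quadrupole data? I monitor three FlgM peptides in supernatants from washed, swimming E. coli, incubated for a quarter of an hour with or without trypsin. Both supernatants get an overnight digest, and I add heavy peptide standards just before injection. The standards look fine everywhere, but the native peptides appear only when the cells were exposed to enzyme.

Exported, soluble proteins can give exactly this pattern, because trypsin may change how much leaves the cells or survives cleanup. Secretion need not contribute equally to your two tubes, so the difference cannot establish location. Your overnight digest argues against incomplete cleavage, but standards added at injection miss all earlier losses.

Classify FlgM as secreted and report "protease-dependent recovery, undetected in controls". Add elongation factor Tu and ribosomal peptides to assess lysis. The cause remains unsettled, and you could test handling losses by spiking intact protein into a control before removing the cells.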